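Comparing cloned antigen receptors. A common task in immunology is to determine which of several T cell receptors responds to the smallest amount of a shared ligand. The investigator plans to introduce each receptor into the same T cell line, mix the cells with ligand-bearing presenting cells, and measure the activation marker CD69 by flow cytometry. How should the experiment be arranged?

Read CD69 at about 4 hours across a ligand titration. Overnight coculture at a single dose shows whether a receptor responds, but in a transduced line it can give equal signals from receptors that differ about tenfold in early sensitivity. The early gap reflects receptor signalling and also appears in CD3ζ phosphorylation within minutes. Why it closes is unsettled: CD69 may accumulate to a plateau, or only saturating doses may conceal it. An early reading works in both cases.

For MR1-reactive receptors, proceed as follows.

1. Express each receptor in a TCR-knockout line, and check surface CD3 and MR1 tetramer binding.
2. Coat control wells with anti-CD3 (OKT3, 1:100) overnight at 4 °C, then wash them three times.
3. Treat B-cell-derived presenting cells with 5-OP-RU across the range 0.0001 to 1 nM.
4. Coculture 100,000 T cells with 50,000 presenting cells for 4 hours in triplicate. Include TCR-knockout cells as the negative control.
5. Over the same 4 hours, incubate 250,000 T cells in each coated well. Anti-CD3 bypasses ligand recognition, so similar responses exclude a general signalling defect.
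6. Wash in PBS and stain for CD20, CD69 and CD3ε, each at 1:300. Select live, single, CD20-negative cells to remove presenting cells from the analysis.
7. Plot CD69 mean fluorescence intensity against dose, and find the dose at which each receptor reaches the same intensity.

The overnight convergence is established for an MR1-reactive αβ and γδ pair in Jurkat cells. With other pairs, peptide ligands, primary cells or cytokine readouts, assume that a late match leaves sensitivity unresolved. In a different system, read duplicate titrations at 4 and 20 hours, and turn to earlier sampling or CD3ζ phosphorylation if neither separates the curves. Rank the receptors at a time and subsaturating doses that do separate them, placing first the one that needs least ligand.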